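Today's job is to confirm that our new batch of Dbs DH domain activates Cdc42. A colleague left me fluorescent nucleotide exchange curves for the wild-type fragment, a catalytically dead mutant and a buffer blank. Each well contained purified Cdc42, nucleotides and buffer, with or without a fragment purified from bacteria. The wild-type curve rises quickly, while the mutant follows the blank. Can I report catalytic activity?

A dead DH domain can raise Cdc42-GTP in cells, apparently by competing for myosin II and releasing the endogenous GEFs that myosin inhibits. Findings vary between labs, so in cells I would check for this against a tag-only control.

These wells, however, contain neither myosin nor another GEF to release. The mutant is therefore an ordinary negative control. I will fit the curves, subtract the blank's exchange rate, and compare the fragments at equal concentrations. The faster wild-type rate can be reported as catalytic activity.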